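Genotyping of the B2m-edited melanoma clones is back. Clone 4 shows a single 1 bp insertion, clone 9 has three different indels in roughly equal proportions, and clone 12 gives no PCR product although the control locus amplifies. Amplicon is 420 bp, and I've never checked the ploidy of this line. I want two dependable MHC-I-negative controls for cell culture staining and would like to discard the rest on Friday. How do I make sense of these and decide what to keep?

Clones 4 and 9 are your best bets, but let surface staining decide. Treat all three and the parental line with 10 to 20 ng/mL interferon gamma for 24 to 48 hours, since melanoma lines such as B16 can look negative at baseline. Stain for H-2Kb and H-2Db if the line is B6-derived, or HLA-ABC if human, with a viability dye and isotype controls. Keep two that stay uniformly at background while the parental cells turn bright.

Clone 4 has a frameshift, assuming the insertion is in coding sequence. Either every copy carries it, or another allele has a deletion your PCR misses. Both usually give a null.

Clone 9 probably has three copies of the locus, though it could be a mixed clone. Check that all three indels shift the frame, and subclone if staining shows a positive subpopulation. You don't need to establish ploidy for this purpose.

Clone 12 probably has deletions removing a primer site, provided parental DNA amplifies with the same B2m primers. It may well be null, but the damage is undefined, so make it your reserve. A 2 to 5 kb amplicon could map it if needed.

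Freeze a couple of vials of each before Friday, so you can discard the cultures even if the staining runs late.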